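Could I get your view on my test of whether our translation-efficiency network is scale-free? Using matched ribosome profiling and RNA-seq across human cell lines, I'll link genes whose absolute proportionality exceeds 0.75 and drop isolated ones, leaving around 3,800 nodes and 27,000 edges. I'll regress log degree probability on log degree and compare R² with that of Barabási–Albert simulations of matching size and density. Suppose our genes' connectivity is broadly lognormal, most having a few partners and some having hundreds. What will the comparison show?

Let's sketch both plots. Our mean degree is about 14, so the matched Barabási–Albert network adds about seven edges per node. Its distribution starts at seven and falls roughly as the inverse cube of degree. Ours starts at one and spreads out to hundreds. A lognormal is a parabola on log–log axes, but one this broad bends gently, and most of the plotted points lie along its falling side. We would need a pronounced hump to spoil a straight-line fit, and with most genes having only a few partners, we won't have one.

We might hope the simulations calibrate away that weakness, but the errors differ. In both plots, high degrees seen only once form a flat shelf at a probability of 1/3,800. The steeper simulated distribution reaches that shelf quickly, and its scattered hubs pull down R² despite a true power-law mechanism. Our shallower distribution also gains well-populated points at degrees one to six, which the simulations lack. Matching size and density therefore doesn't match the fitting range or the tail noise.

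So we should expect a high R² for our network, roughly 0.8 to 0.9, comparable to the simulations and possibly better. It will look scale-free even though its connectivity is lognormal. Instead, we should fit a discrete power law by maximum likelihood with an estimated lower cutoff, bootstrap its goodness of fit, and compare it with a lognormal by likelihood ratio over the same range. If the tail cannot separate them, we should simply call the network heavy-tailed.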